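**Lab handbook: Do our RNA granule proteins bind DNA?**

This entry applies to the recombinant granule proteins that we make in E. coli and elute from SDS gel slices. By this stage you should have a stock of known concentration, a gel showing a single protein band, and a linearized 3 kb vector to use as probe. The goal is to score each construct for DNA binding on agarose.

1. **Digest half the stock with RNase before adding probe, and mock-incubate the rest.** Host RNA can survive denaturing purification and make a binder look inactive. Per 500 ng protein, start with 0.5 units RNase A and 20 units T1 for 30 minutes at 37°C, then find the lowest effective dose. Avoid DNase, which would destroy the probe.

2. **Verify solubility and RNA removal, because digestion can fail.** Protein should stay in the supernatant after spinning, show no RNA on stained agarose, and give an A260/280 of 0.5–0.7 once digestion products are removed. Otherwise, try anion exchange or on-column 4–8 M urea washes with refolding, although their effects on DNA binding are untested.

3. **Titrate both halves together**, using 0.1–0.8 µg protein against 10–15 ng probe. Match their ages, since RNA can decay during storage.

4. **Run probe alone, probe with each RNase concentration, and both halves without probe.** RNase A can bind DNA, and co-purified DNA can imitate a complex.

5. **Score a positive** when added protein depletes free probe and produces a band absent from every control.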